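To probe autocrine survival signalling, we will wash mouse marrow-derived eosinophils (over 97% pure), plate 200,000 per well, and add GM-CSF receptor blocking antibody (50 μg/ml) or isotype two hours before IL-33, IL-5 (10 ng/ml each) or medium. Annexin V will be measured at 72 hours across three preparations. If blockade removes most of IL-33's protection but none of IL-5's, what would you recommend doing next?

Let's draw the proposed chain, from IL-33 to GM-CSF release to its receptor to survival, and see what else in the well could imitate it. The antibody is present at a hefty 50 μg/ml, so it could carry azide or endotoxin, or engage Fc receptors. The isotype covers much of that, and intact IL-5 protection argues strongly against general toxicity. It also argues against blockade of the beta chain shared by the two receptors. IL-5 could mask mild toxicity, so we should glance at antibody versus isotype in medium alone, but a large selective loss is hard to explain that way. Any IL-5 remaining after washing would be common to all wells.

Now we add the other cells, up to 6,000 against 194,000 eosinophils. To supply even half the GM-CSF, they would need to make over thirty times as much per cell, and more if only some respond. Mast cells or basophils could be that productive, so we cannot exclude this. However, the usual IL-5-driven marrow culture does not favour them, and the remainder is likely to be mostly immature or other myeloid cells. Mouse eosinophils themselves carry the IL-33 receptor and release cytokines in response, making them the likelier source.

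We would therefore take the result as good evidence that IL-33 protects largely through GM-CSF, while IL-5 acts independently of it, and move on to showing production directly. We should measure GM-CSF transcript in the first few hours and protein over the first day, using sorted eosinophils with KIT-positive and FcεRI-positive cells excluded. We can sort on scatter and those exclusion markers, since antibodies to Siglec-F or CCR3 may perturb the cells. Then we repeat the survival assay with a GM-CSF-neutralising antibody or Csf2-deficient eosinophils, including recombinant GM-CSF rescue for the latter. We expect sorted cells to retain IL-33 protection and to lose it without GM-CSF, establishing an autocrine loop within the eosinophil population.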